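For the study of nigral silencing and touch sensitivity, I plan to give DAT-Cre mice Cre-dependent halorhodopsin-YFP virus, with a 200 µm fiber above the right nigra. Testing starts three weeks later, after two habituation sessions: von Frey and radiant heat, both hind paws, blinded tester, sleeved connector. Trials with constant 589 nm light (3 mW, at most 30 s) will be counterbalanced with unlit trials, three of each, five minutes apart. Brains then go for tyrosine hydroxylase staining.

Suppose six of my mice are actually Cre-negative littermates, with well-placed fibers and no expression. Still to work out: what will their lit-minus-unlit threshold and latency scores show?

I'm measuring the force or heating time at which a mouse withdraws its paw. Without halorhodopsin there is no light-driven chloride pumping, so any difference between lit and unlit trials would have to come from the light itself.

My first thought is warming, since neuronal firing is temperature-sensitive and the illumination is continuous. However, 3 mW at 589 nm through a 200 µm fiber should give, as a rough estimate, a few tenths of a degree near the tip. To shift withdrawal appreciably through one nigra, I'd expect to need something nearer a degree or more, which takes several times this power. The heat also dissipates within seconds, so it won't accumulate across five-minute gaps.

Could the mice see the light and become alert or distracted? They can detect 589 nm, but the sleeve blocks the main leak, and the tip lies deep in the brain. A faint internal glow is unlikely to move thresholds beyond ordinary trial variation. Sensitization from repeated testing could move them, but counterbalancing spreads that across both conditions.

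I expect the six Cre-negative mice to have lit-minus-unlit scores centered near zero for both von Frey threshold and heat latency, in both hind paws. Individual mice will scatter either way with only three trials per condition, but there should be no consistent shift or left-right asymmetry. I'd keep them as the light-only control group and compare their difference scores directly with those of the expressing mice.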